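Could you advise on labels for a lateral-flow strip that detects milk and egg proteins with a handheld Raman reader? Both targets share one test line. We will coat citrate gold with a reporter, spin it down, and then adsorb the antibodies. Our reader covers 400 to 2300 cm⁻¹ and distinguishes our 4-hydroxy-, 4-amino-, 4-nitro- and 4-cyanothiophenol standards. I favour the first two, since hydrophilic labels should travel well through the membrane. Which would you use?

Use nitro and cyano, because hydroxy and amino will probably precipitate your gold before it reaches a strip. Thiols displace stabilizing citrate, and the charge that remains tracks electron withdrawal, so hydrophilicity is a poor guide. Shortlist by high Hammett σp, then compare bands. Nitro (0.78) and cyano (0.66) far outrank hydroxy (−0.37) and amino (−0.66), and your reader covers their peaks at 1336 and 2225 cm⁻¹. Evidence across conditions is limited, so confirm that washed tags stay red and absorb as strongly as uncoated gold washed alongside them.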